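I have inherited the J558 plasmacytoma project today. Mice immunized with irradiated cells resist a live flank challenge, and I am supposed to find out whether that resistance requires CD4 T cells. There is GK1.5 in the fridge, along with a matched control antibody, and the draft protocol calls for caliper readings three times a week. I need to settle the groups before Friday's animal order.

First I need to know whether GK1.5 binds J558 itself. Plasma cell origin doesn't guarantee that it lacks CD4, and an antibody that slowed the tumor while removing protective lymphocytes would make those lymphocytes look unnecessary. My control antibody wouldn't exclude that.

I'll stain our stock with GK1.5, plus cells from an untreated tumor, gating out host lymphocytes and running splenocytes as the positive control. If the tumor cells are negative, I'll deplete as drafted. Otherwise, I'll transfer negatively selected immune T cells, with and without the CD4 fraction, into naive mice, so the tumor never meets the antibody.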